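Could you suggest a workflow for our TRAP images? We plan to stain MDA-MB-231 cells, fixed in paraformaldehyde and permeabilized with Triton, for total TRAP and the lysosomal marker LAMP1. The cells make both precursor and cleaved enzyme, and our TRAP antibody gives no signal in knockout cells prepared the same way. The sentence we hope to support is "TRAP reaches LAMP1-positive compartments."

Ordinary colocalization will do the job. Trouble arises when vesicles are called cleaved TRAP because a total antiserum stains them and a loop antiserum does not, since that pattern occurs in this line even without detectable cleaved protein. Your sentence names no isoform and holds whichever form is present, so you don't need precursor-only cells.

Collect unsaturated z-stacks of both channels, image the knockout at the same settings to establish background, and measure three-dimensional overlap with LAMP1 in each cell. If the TRAP signal lies in those compartments, report your sentence as written.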